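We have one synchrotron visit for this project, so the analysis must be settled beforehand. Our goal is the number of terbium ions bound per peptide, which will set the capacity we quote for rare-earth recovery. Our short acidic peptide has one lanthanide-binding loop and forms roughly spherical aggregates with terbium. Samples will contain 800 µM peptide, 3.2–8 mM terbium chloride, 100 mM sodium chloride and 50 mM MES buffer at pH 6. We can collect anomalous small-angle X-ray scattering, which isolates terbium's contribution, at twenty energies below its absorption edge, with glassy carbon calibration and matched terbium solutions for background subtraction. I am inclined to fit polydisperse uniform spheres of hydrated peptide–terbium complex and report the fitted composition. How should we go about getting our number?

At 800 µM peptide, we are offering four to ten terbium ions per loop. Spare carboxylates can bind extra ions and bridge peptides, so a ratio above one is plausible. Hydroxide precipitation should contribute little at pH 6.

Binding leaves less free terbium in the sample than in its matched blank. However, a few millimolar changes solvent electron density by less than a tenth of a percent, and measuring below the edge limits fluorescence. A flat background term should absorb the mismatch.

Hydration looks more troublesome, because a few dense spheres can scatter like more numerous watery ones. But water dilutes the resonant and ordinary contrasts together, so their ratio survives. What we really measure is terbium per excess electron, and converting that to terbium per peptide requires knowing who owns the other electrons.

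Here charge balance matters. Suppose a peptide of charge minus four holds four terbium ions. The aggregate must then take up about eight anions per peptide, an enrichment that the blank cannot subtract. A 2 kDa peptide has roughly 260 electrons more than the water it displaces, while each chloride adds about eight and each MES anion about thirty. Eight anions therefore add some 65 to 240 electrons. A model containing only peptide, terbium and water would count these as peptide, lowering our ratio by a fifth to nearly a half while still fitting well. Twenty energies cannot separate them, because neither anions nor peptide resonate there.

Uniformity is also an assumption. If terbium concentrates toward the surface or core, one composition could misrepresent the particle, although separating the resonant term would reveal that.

All these refinements still give total terbium per peptide in the aggregate. If anions can gather there, could some of our excess terbium accompany them as unbound salt? Such enrichment would escape the blank and resonate just like bound metal. Measuring depletion from the supernatant would count it as well.

We could not tell from the concentrations which bias dominates. It has been found experimentally that a single-composition sphere can give a binding number around ten times too high, and adding balancing chloride does not cure it. The supporting evidence is narrow, and salt accumulation remains an interpretation.

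We should model each sphere as water, peptide–terbium complex and a distinct terbium chloride phase, fit the separated scattering terms simultaneously, and report only the peptide phase's ratio. Our confidence in that partition should be modest, because the phases share a form factor. Before quoting capacity, we should measure metal and peptide in washed, redispersed pellets, and rely on that result wherever the fit is ambiguous.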